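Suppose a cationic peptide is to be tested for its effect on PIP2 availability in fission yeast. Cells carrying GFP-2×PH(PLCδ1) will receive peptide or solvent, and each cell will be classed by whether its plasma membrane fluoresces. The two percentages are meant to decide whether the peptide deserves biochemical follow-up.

Start from how a cell gets counted. It scores as labeled while membrane fluorescence visibly exceeds cytoplasmic fluorescence. A treatment can therefore reduce available PIP2 without changing the count, and starting with less lipid might expose its effect.

Budding yeast provides a precedent. Neomycin leaves normal cells labeled but reduces labeling after partial PIP2 depletion. The counting argument is only one possible explanation, since depleted cells might also be more permeable or fragile. In fission yeast, this blind spot is something to check for.

The design follows:

1. Lower PIP2 with inducible myristoylated p110α, using a fission yeast promoter, and confirm that some labeling remains. Build a kinase-dead counterpart.
2. Give both strains solvent, peptide or neomycin. The budding yeast exposure, 5 mg/mL for five hours, is a starting point.
3. Exclude propidium iodide-positive cells, since lysis can mimic displacement.
4. The enzyme lowers labeling itself, so calculate within each strain: loss = percent labeled with solvent − percent labeled with treatment.

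A loss confined to depleted cells is compatible with reduced PIP2 availability without proving sequestration. If you find one, advance the peptide to binding and lipid assays.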